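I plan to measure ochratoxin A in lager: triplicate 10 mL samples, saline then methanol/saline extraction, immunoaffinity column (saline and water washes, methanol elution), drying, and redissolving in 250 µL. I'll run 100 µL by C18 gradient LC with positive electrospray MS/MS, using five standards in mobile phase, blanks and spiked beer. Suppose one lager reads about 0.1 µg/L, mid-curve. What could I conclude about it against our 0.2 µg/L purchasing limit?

Let's imagine that we accept this lager, every control passes, and it really contains more than 0.2 µg/L. We would have to be reading low by at least half, so where could that factor of two hide?

We might first suspect sugars and proteins suppressing ionisation, since our standards are in clean solvent. But the antibody holds the toxin while the washes remove nearly all of that material, and the gradient separates residual sugars and salts from the well-retained ochratoxin. A modest bias is possible, but 50% suppression is unlikely. It would also show up as poor recovery in beer spiked before extraction, as would losses on the column or during drying. Sensitivity is comfortable too, because our fortyfold concentration gives about 4 ng/mL, or 0.4 ng injected.

The step that our controls cannot see is the stock solution. If we make both standards and spikes from it, a wrong concentration cancels out and recovery looks perfect. To conceal a failing beer, though, the stock must be twice as strong as we think. Degradation would make the beer read high, and ordinary evaporation or pipetting errors are far too small. With a certified or UV-checked stock, this would take a gross blunder.

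So, with clean blanks and normal spike recovery, we can conclude that the sampled lager contains about 0.1 µg/L and meets the purchasing limit. Even an illustrative recovery of 70% would only raise it to about 0.14 µg/L. We should report the recovery and state whether we corrected for it.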